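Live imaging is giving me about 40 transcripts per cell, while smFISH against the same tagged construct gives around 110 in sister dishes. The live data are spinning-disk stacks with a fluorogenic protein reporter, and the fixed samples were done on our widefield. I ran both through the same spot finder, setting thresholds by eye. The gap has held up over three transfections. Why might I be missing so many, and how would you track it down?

Most likely the dimmer live spots are falling below your threshold. Short spinning-disk exposures collect few photons, and thresholds set by eye aren't comparable between microscopes. I'd work through these in order:

- Plot spot count against threshold for both datasets, with spot size matched to each microscope. No plateau in the live data suggests signal is merging with noise, so try more laser power. Use reporter-only cells to set the false-positive rate.
- If your reporter is degraded when unbound, as with tDeg, those cells should be nearly dark. A glow suggests synthesis is outpacing degradation, and that background hides dim spots. Even EFS can be too strong, so compare UbC and miniCMV in your cells.
- Moving transcripts blur or escape between planes. Try exposures of 50 ms or less, and check that stacks cover the whole cell.
- Some transcripts may be unlabelled, particularly nuclear ones. Compare cytoplasmic counts alone, then titrate the reporter.
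- The populations may differ if you choose dim cells live but count all FISH-positive cells. Match the selection and compare medians.
- FISH may overcount through background or decay fragments. Check untransfected cells and use probes against the coding region.

The most decisive test is to image cells live on a gridded dish, fix them, reimage the reporter with identical settings, then do smFISH on the same cells and microscope. Provided fluorescence survives fixation, a rise after fixing implicates motion, a rise with longer exposure implicates sensitivity, and remaining FISH-only spots suggest incomplete labelling or high background.

If the gap persists, use smFISH for absolute counts and live imaging for dynamics.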